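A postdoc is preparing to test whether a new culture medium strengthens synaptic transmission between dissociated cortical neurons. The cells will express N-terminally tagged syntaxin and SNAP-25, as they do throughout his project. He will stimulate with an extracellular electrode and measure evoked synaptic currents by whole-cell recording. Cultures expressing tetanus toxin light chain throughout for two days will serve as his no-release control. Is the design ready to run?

Most people would reach for tetanus toxin to define no release, and here that choice is correct. The light chain cleaves VAMP2, which stops evoked vesicle fusion and removes the postsynaptic response.

The same cultures mislead when they are used to define no binding. In dissociated cortical neurons, FRET between N-terminal tags on syntaxin and SNAP-25 only falls by about half at treated boutons. Someone imaging that pair needs a donor-only zero, or real binding gets subtracted away.

His cells carry those tags, but his measurement comes from a patch pipette. Whatever SNARE binding remains produces no evoked current while fusion is blocked. The control thus lacks exactly the thing he is measuring, and a donor-only sample would add nothing.

He should use the same stimulus strength, holding potential and analysis window in all groups. He can then average the sweeps for each cell, use the treated recordings to establish the floor set by noise and stimulus artefact, and compare the two media above that floor. The design can run as written, with tetanus toxin as the no-release control.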